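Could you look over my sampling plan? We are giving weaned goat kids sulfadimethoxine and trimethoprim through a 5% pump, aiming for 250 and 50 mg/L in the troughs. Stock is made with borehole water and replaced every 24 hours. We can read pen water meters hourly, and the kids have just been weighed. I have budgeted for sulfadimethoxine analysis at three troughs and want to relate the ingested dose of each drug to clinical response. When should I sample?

Add trimethoprim to the analysis of every trough sample. Pumped delivery can leave it at around a twentieth of target with sulfadimethoxine looking fine, even from freshly mixed, uniform stock. That figure rests on limited evidence, so measure your own recovery.

Your stock targets are the trough targets divided by 0.05, or 5 g/L sulfadimethoxine and 1 g/L trimethoprim. Beforehand, hold some stock in borehole water at shed temperature for 24 hours, assaying both drugs over that period.

During treatment, sample the stock and all three troughs before each replacement and around 1, 4, 8 and 12 hours after it. Express results as fractions of target. Both drugs may lag while the pipes fill, but one lagging persistently indicates selective loss. In that case, try half-strength stock at 10%, if your pump allows, and measure again.

Calculate each daily dose as the sum of that drug's concentration (mg/L) times interval intake (L/kg). Check daily for sediment, then flush and sample for several days after the course. Finally, measure plasma before attributing a response to trimethoprim, because oral availability can be very poor in weaned ruminants.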